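An effect that peaks early can be over while everything else still looks busy. I have been reading about stem cells given DNA by electrical pulses. They go on shedding vesicles after the RNA cargo has dwindled, possibly because they recover from the shock. Continued secretion, I note, need not mean unchanged contents.

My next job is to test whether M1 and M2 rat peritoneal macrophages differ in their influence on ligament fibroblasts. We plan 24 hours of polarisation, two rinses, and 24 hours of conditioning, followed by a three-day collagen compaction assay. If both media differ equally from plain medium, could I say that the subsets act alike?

Here too I would be collecting long after the jolt. Active medium could reassure me as falsely as abundant vesicles, with the distinguishing cargo already gone. THP-1 macrophages keep releasing TGF-β and MCP-1 after a medium change, but their early M1 cytokine burst is washed away. If rat cells follow suit, the rinses could manufacture my tie.

I will therefore profile both days' media. Using the first directly won't settle things, because it carries the polarising agents. If the differences are confined to that day, I will copy its measured factors into fresh medium using recombinant rat proteins. Each copy, with agents restored, must approximate the original's effect on compaction before I compare the agent-free versions.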